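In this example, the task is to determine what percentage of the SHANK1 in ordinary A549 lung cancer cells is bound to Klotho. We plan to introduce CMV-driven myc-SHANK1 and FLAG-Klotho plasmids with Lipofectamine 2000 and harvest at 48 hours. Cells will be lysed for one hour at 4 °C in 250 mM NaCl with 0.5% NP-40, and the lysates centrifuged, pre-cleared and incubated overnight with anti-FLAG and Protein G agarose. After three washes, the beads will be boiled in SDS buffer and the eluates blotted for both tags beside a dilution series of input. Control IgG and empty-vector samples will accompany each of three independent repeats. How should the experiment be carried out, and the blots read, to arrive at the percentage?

The fraction of SHANK1 bound depends on how much Klotho is available relative to the affinity between them. Could transfection change that enough to matter? CMV-driven plasmids often raise protein levels by roughly tenfold to a hundredfold or more, and Klotho tends to be low in lung cancer cells. Unless binding is already saturated, extra Klotho will recruit more SHANK1 and could create a complex that is normally absent. Excess SHANK1 could instead lower the fraction bound, so no simple correction exists. The IgG and empty-vector controls reveal background binding, but cannot remove this concentration effect.

The planned blots would therefore describe only the tagged proteins in transfected cells. The measurement needs untransfected A549 cells.

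First confirm that both native proteins are detectable, using antibodies validated by knockdown or knockout. Then immunoprecipitate Klotho alongside control IgG, checking the unbound fraction to measure capture efficiency. Read SHANK1 in the eluate against the input dilutions within the linear range, subtract the IgG signal, and adjust for the proportions loaded. For example, recovering 2% of input SHANK1 while capturing 50% of Klotho implies about 4% bound. Repeat three times. Overnight incubation and washing in 250 mM salt can dissociate complexes, so this estimates what survives extraction.

The transfection experiment cannot supply the percentage in ordinary A549 cells. Use endogenous co-immunoprecipitation, and report the capture-corrected percentage of SHANK1 recovered with Klotho.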